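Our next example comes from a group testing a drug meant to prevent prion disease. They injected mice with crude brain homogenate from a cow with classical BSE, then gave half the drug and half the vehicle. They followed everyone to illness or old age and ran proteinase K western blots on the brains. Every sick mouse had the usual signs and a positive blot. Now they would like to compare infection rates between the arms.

Can they go straight to the arithmetic? You would hesitate if these animals had received blood products intravenously, particularly plasma. Then abnormal prion protein might show up only in stained spinal cord sections, even in mice that look well, and sick mice might carry transmissible disease with none detectable anywhere.

But look at what was in the syringe. It was crude brain from a classical case, and ordinary brain testing serves for that. So yes, take the blot-positive proportion in each arm, divide treated by vehicle, subtract from one, and attach a confidence interval.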